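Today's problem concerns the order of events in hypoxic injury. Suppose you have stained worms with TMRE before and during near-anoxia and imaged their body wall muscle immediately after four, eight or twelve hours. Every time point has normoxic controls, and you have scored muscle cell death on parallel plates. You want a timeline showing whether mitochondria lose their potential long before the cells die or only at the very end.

Your timeline depends on which pixels you measure. Well before cells die, hypoxia causes mitochondrial proteins to aggregate, even in wild-type animals, and TMRE stains those aggregates as puncta. Average the whole cell, and accumulating puncta can offset fading mitochondria, making depolarization appear late. Projections and brightness thresholds favor the same spots. So you must take them out and give them their own curve.

Start with unsaturated stacks that resolve spots inside mitochondria. Ten slices of a 23 µm field at 63× should serve. Subtract a constant background obtained from matched unstained worms. Read intensities from individual focused slices, and save maximum projections for counting.

Next, outline the mitochondria generously, preferably using a marker that does not depend on potential. The dim ones may be exactly those you are looking for.

Now comes the step that matters most. Find compact spots that outshine the mitochondrion beside them. Adjust size, roundness and local contrast to match blinded hand annotations, then lock those settings for every group. Grow each spot by roughly one optical resolution width and delete it from the mask.

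Take the median of what survives in each worm, because a median tolerates a few missed spots, and normalize to that day's normoxic controls. Put this on your timeline. Plot puncta per field and the excluded area fraction separately.

Then check your work. Overlays should show little removed from controls. Nobody has measured this bias, so see whether the onset moves when you omit exclusion or vary the settings. Test your detector in an aggregate reporter strain, since polarized fragments can fool it. Confirm that FCCP collapses the retained signal, and watch whether puncta persist. We do not know what the dye binds there, or whether that requires potential.

Finally, if you use gentler hypoxia, later staining, a recovery period or another species, look for puncta first. If there are none, skip exclusion.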